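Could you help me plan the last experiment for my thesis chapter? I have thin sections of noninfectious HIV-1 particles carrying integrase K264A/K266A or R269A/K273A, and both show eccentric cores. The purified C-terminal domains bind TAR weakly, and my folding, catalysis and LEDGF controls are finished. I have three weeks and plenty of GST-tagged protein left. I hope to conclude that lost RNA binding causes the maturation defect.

Spend the time measuring INI1/SMARCB1 binding, which needs the same residues and is invisible to your controls. Run parallel, subsaturating Alpha assays against His-SUMO-INI1(183–304) and biotinylated TAR in about 100 mM NaCl. Calculate (mutant − background)/(wild type − background) for each, with W235F as the positive control and W235E as the negative. RNA selectivity requires INI1 binding near wild type, but expect both your mutants to lose the two interactions about equally. If so, conclude that this shared surface matters for maturation and that the responsible partner remains unresolved.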